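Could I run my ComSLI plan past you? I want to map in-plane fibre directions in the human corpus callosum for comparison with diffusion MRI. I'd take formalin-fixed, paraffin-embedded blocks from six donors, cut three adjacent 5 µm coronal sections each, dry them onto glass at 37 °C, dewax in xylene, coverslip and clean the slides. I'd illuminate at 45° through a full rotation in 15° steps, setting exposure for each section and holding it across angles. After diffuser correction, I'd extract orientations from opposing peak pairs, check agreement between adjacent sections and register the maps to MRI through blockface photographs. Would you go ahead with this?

Let's start with how much signal we have. A 5 µm section is only a few axons deep, and mounting medium reduces refractive index contrast, so most light will pass straight through. But with illumination at 45°, the direct beam misses a camera with a modest aperture, and we see the scattered light against a dark background. Callosal axons are roughly a micrometre across, a useful size for scattering visible light at that angle. Processing removes much of the myelin lipid, but the aligned protein framework remains, and setting exposure per section accommodates the weaker signal.

Next we can compare angular sampling with peak width. Steps of 15° give 24 images, and an in-plane bundle produces two peaks about twelve samples apart, each roughly a few tens of degrees wide. That gives us enough points to locate them more finely than one step. Shallow crossings could merge, and fibres leaving the coronal plane towards the forceps will be less well defined, but the callosal body suits this geometry.

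Could brightness artefacts compete with those peaks? Fixed exposure preserves each angular profile, the diffuser corrects uneven illumination, and cleaning removes dust that might outshine thin tissue. Exposure differences between sections matter little because we are measuring peak positions.

Finally, three sections span 15 µm, roughly a hundredth of a typical diffusion voxel. That would worry us in rapidly changing anatomy, but callosal directions generally vary smoothly over millimetres. Paraffin shrinkage, roughly 10 to 20% in length, changes angles only where it is uneven, and registration through the blockface images addresses such distortion. Folds and knife damage should mostly be visible or show up as disagreement between neighbouring sections.

I would go ahead as planned. I am fairly confident that none of these risks is large enough to undermine the in-plane orientation maps.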